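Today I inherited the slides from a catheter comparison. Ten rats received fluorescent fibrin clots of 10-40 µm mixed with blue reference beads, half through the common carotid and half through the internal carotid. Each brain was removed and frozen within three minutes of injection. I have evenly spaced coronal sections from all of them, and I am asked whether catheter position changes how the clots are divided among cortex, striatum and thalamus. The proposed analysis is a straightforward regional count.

I need the clots on these slides to represent the clots that arrived. That would be doubtful if the rats had survived overnight, since small fibrin clots can disappear from rat brain within 24 hours. These brains were frozen within three minutes, which leaves very little time for lysis. The counts should reflect initial lodging, and I can use the proposed analysis.

I will have the slides coded, then check the reference beads for failed injections and report any exclusions by catheter position. Next I will outline the three regions at matching atlas levels and count clots with one size and brightness threshold throughout. For each rat, I will divide each regional count by the total across the three regions. I will also calculate clots per square millimeter, because a larger region collects more even at equal density.

Then I will compare the two catheter positions, treating each animal as one observation and plotting every value because the groups are small. The slides I have are suitable, so I can start counting tomorrow.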